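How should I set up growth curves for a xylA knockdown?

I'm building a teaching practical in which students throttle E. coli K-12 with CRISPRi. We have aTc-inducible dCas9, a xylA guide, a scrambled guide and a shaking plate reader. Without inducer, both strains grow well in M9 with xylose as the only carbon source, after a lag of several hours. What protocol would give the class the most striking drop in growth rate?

Your guide shuts off an enzyme the cells need for their only food, which makes the moment of induction important. Putting aTc in at inoculation seems strongest, but it may let the least repressed cells dominate as the culture leaves lag. Waiting until growth on xylose is under way can give a minimum rate nearly twofold lower. The explanation is unproven, and the advantage rests on thin evidence from another species and inducer, so rehearse both schedules before class.

1. Grow both strains to exponential phase without aTc. Wash them, dilute to OD600 0.1 in xylose medium, and load 180 µL per well. Include medium blanks.
2. Give one set of wells 20 µL of tenfold aTc immediately, as your timing comparison.
3. Read every 15 minutes and watch ln(blank-corrected OD). When it begins to rise in a straight line, give the main set the same dose. Give uninduced wells matching solvent. Follow the curve, since lag shifts from day to day.
4. Confirm that log2(plateau OD / induction OD) exceeds three, using blanked values from the same reader. For a plateau of 0.64, you must induce below 0.08. Repression leaves existing enzyme in place, so cells need room to dilute it, and a very stable protein can take more than six doublings.
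5. Record for at least 24 hours in total. Warn students that the first doubling or so will look normal.
6. Calculate slopes of ln(blank-corrected OD) in short sliding windows. Compare the post-induction minimum with the earlier rate and with the induced scrambled strain at similar density. A whole-curve fit blurs the slowdown, and final densities may match.
7. Add glucose to spare repressed wells. Recovery points to a catabolic block rather than general toxicity.

If neither schedule slows growth, try stronger dCas9 expression.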